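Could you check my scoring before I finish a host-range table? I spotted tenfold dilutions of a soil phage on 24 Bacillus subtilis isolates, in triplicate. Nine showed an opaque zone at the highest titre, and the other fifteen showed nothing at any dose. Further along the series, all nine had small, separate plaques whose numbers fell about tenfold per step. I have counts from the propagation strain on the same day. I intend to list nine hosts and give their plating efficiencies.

Go ahead as you propose. An opaque zone leaves host status open when dilution yields no individual plaques, and then you would need to look for a titre increase in broth. Your nine isolates all gave plaques that tracked the dilution, so replication is already demonstrated and that extra work is unnecessary.

For each isolate, calculate the titre from countable spots and divide it by the titre on the propagation strain. Report that efficiency of plating with the spread between replicates, and list the other fifteen as showing no effect in the spot assay.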